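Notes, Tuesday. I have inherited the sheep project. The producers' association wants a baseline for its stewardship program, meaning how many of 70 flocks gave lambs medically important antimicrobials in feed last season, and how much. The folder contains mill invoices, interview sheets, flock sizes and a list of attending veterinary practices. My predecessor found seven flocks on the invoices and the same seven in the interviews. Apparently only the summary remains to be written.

I should first ask how a drug could reach a trough without passing through a mill. If a shepherd bought premix from the vet for a short outbreak, there would be no mill invoice, and it might never come up at interview. Seven is only a floor, however well the sources match.

In dairy herds this route can hide roughly half the users, but the evidence is slim and I cannot transfer that fraction to sheep. I will ask each practice whether it sells premixes, and request its sales and prescriptions, including handwritten ones and those carried over from before the season. I will also ask shepherds what they added to feed or milk when lambs fell ill.

Then I will reconcile prescriptions and purchases in both directions, searching vet sales before marking anything unfilled. Any purchase or reported use counts a flock. Grams will be feed kilograms × mg/kg ÷ 1000, using lambs × days treated × a lamb's daily intake where quantities are missing.

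Until then, my draft says "at least seven" and explains why.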